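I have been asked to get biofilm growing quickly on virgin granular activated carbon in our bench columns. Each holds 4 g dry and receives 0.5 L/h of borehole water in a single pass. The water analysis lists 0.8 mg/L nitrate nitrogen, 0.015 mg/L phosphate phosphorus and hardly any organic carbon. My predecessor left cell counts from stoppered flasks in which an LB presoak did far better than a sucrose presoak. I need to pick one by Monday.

Flask counts reflect one fixed portion of minerals, whereas a column keeps receiving more. I therefore need cumulative supply: concentration × flow × time ÷ dry mass. Over eight days, each gram gets about 19 mg nitrogen and 0.36 mg phosphorus. A 24 mg sucrose load needs roughly 1.2 mg and 0.26 mg, so LB's minerals are unnecessary. Sucrose stays adsorbed and could give several times more biofilm. I will load it and harvest near the temporary peak around day eight, checking against an unloaded column because waters differ.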